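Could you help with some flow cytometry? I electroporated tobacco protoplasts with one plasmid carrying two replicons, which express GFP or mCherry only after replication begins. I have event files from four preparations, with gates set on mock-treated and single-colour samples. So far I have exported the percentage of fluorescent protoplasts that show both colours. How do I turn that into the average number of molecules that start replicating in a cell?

Export the green-only (G), red-only (R) and double-positive (B) counts, and estimate founder number and colour share together. Sharing a plasmid equalises delivery, yet one colour may start far fewer lineages. Doubles then become scarce, so converting your percentage on a 50:50 assumption could halve the answer.

For each preparation, calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Their sum, λ, is the mean number of founders per cell, and λg/λ is the green share. Report both, noting that they assume independent, Poisson-distributed founders.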